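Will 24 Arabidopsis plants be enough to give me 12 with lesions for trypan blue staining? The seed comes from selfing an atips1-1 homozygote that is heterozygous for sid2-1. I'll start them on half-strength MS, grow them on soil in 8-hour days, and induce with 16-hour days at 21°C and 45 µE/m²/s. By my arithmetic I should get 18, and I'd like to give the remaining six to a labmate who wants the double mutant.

Grow about 80. From 24 plants you should expect only six with lesions.

Your arithmetic treats sid2-1 as recessive, which it normally is. In atips1-1, however, one copy is enough to prevent visible lesions. Only the quarter of the family that inherits no sid2-1 will be useful for your staining.

To get k lesioned plants with about 97.5% confidence, choose N so that Np − 2√(Np(1−p)) is at least k. With p = 0.25 and N = 80, you expect 20, and subtracting the margin leaves just over 12. Divide 80 by your germination rate to get the seed count. Include atips1-1 single mutants of the same age on the same shelf, so that you can see the induction has worked. Lesions typically show four days after the switch.

This affects your labmate too. Of roughly 60 clean plants, about 40 will be heterozygous and will produce some lesioned offspring. Run the sid2-1 genotyping PCR on the clean plants, and hand over only those that prove homozygous.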